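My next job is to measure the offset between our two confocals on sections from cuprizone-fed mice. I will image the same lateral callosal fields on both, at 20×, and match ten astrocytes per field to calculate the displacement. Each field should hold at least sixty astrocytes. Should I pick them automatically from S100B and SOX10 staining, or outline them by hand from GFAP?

I would be finding a mixed population through one marker, and anything without that marker goes unrecorded. Detergent agarose gels have this weakness, showing resistant protein aggregates while overlooking fragile or small assemblies. It matters when the conclusion depends on what was left out.

Cells will certainly be left out here. S100B catches nearly all GFAP-positive astrocytes at the demyelinating midline, but can lose about a third laterally. For a census I would put coverage first and use GFAP.

However, I only need ten landmarks. Losing a third of sixty leaves forty, and the offset between microscopes is the same whichever cells I use to measure it. So I'll take S100B, pick ten well-separated SOX10-negative cell bodies per field, and calculate the displacement from their centres.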